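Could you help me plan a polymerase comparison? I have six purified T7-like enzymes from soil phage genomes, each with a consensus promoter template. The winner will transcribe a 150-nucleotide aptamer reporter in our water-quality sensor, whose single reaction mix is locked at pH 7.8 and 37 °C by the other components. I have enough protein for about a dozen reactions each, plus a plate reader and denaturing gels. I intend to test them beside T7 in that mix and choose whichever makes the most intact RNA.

The usual approach is to rank every enzyme in one T7-style buffer, and its flaw is that some new phage polymerases peak near pH 6.5 and look severalfold weaker than they could be. That matters when you are free to adapt the reaction to the winner. Your sensor is locked at pH 7.8, so output at that pH is exactly what you need to know. Go ahead as planned, without acidic reactions.

1. Confirm that the complete mix, including NTPs and magnesium, reads pH 7.8 at 37 °C.
2. Run each candidate and T7 in triplicate, matching enzyme concentration, template concentration and the sensor's incubation time. Include blanks without enzyme.
3. Read all samples under identical dye conditions, subtract the blank, and divide each signal by the corrected T7 signal.
4. Purify RNA from the leaders and run it on a denaturing gel. Multiply total mass by the fraction that is full length.

Choose the enzyme with the largest intact yield, and use the remaining protein to confirm it on another day.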